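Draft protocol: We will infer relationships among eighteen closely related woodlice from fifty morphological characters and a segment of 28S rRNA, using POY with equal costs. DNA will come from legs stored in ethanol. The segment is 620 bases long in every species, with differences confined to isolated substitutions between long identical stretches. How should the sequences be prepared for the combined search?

Comments: Estimating an alignment along with a tree can let one kind of evidence reshape another. With length-variable rRNA, nucleotides can move to accommodate morphology and so conceal conflict, which is why structurally established positions are fixed beforehand.

That requires rival alignments of similar cost, and these sequences offer none. An isolated mismatch costs one step, whereas shifting bases between sequences of equal length costs at least an insertion and a deletion. The same columns will emerge whichever tree morphology favors, so ordinary preparation will do.

1. Cut the segment at conserved motifs.
2. Load the pieces unaligned, under equal costs.
3. Add morphology at a weight of one.
4. Search all partitions together and report Bremer support.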